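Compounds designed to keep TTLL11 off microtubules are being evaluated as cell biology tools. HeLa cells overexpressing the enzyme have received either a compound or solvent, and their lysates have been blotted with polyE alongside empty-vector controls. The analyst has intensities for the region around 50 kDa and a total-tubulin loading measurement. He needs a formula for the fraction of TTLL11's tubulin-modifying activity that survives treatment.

PolyE reports chains on any protein. Suppose a non-tubulin substrate contributes a constant fraction f of the vector-subtracted solvent signal. True residual activity r then appears as f + (1 − f)r, so even complete inhibition reads as f.

Qualitative HEK293T blots show such a substrate between α- and β-tubulin, still modified when microtubule binding is impaired. HeLa cells need their own check.

To eliminate f, resolve the subunits, locate each with its own antibody and exclude any intervening band. With R as verified β polyE over total tubulin, r = (R_compound − R_empty)/(R_solvent − R_empty) at comparable enzyme expression.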